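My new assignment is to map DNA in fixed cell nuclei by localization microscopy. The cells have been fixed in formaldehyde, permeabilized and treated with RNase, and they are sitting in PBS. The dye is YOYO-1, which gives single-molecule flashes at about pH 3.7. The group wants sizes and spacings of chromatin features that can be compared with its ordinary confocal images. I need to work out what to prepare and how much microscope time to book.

My first thought was to pipette on some acidic solution, but fixation will not hold the dimensions through that. Nuclei can lose around 40% of their volume in ten minutes, even in acidified water, where I would have guessed they would swell. The blinking would be poor too. What I need is a slow descent, so this will take most of a day.

I will stain with about 12 nM YOYO-1 for 45–60 minutes, wash, and seal the cells in PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. It must be freshly made, since an old batch has already turned acidic. Gluconic acid should bring the pH toward 3.7 over three to five hours, which I can follow in a duplicate. At about 20% of the initial brightness, I will look for isolated flashes with 1–2 kW/cm² near 490 nm and record.

The shrinkage figure comes from just one cell line, so I also want before-and-after confocal stacks of my own nuclei to see how well volume and spacing hold.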